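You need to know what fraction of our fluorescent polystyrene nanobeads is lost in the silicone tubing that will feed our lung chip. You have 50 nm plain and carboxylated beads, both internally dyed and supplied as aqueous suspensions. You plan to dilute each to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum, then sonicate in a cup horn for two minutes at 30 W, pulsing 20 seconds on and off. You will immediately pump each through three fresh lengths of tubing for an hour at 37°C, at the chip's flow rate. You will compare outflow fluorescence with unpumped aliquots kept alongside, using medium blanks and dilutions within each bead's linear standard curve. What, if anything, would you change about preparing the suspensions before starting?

Your beads start out already dispersed in water, so sonication only has to loosen weak clusters. They next meet the salts in RPMI, which screen their charge and encourage clumping, particularly of the plain beads. But serum proteins arrive at the same moment and coat them, which usually helps keep them apart.

Then comes the cup horn. There is no probe in the sample to shed metal or whip up a foam that carries beads out of the liquid. Could heat damage the serum or soften the polystyrene? Thirty watts for two minutes is at most 3,600 joules, mostly entering the bath, and would warm 200 mL of water by about four degrees. That gives little reason to alter the settings or the mixing order.

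During the hour of pumping, single 50 nm beads will barely settle. Some will stick to the reservoir, but your unpumped aliquots should share that loss, along with any bleaching. Large clusters would matter more, because they could settle in the tubing and be counted as nanobead loss. Serum will also coat the silicone and change its stickiness, but that belongs in the measurement if the chip receives the same medium.

Finally, the reader measures dye, which need not stay with the beads. A hydrophobic dye could pass to serum proteins and then into silicone, imitating bead loss in a way the unpumped aliquots would not correct. However, yours is held inside polystyrene, which remains glassy at 37°C, so I expect little to escape in an hour. Your blanks and linear dilutions already cover medium fluorescence and optical distortion from concentrated beads.

I would leave the preparation unchanged and use the same procedure for the chip. My one check would be to size each suspension by dynamic light scattering after sonication and again after the warm hour, against its stock diluted in water, looking for growth well beyond a thin protein coat. I am fairly confident that both will pass, though a little less so for the plain beads.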